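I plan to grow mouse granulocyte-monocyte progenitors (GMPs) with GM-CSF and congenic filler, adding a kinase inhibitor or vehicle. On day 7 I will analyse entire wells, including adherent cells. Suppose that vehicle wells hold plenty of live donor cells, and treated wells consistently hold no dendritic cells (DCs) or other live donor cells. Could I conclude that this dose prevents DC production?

Yes. Your design does resemble one that misleads, in which a slow population is judged on a fast one's timetable and delay is taken for failure. DCs from monocyte-dendritic cell progenitors peak by about day 7, but the mainly CD32b-positive DCs from GMPs peak after the second week. Scarce DCs at one week therefore say little about a living GMP culture, which needs three weeks for full yield.

That mistake requires surviving precursors that can mature later. Your treated wells would have none, even on the plastic, so waiting could add nothing. Keep the day 7 endpoint, and report that this dose eliminates the donor cells, and with them any DC output. You would have shown loss of the lineage, without showing a specific block in differentiation.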